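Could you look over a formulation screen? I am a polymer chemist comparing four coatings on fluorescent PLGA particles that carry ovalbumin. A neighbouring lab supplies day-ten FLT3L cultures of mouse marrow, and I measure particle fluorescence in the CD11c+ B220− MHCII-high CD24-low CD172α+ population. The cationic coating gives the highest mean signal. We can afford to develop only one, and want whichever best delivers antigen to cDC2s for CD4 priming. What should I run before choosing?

Repeat the ranking within CD115− CX3CR1− cells. Your present population includes CD115+ CX3CR1+ DC-lineage precursors, sometimes half of it or more. They ingest far more protein and beads than cDC2s but are weak at priming, so your brightest coating could simply be the one that precursors collect best.

First, incubate cultures with matched doses of each formulation for one hour at 37°C, with a parallel set at 4°C to estimate surface binding. Include soluble fluorescent ovalbumin as a reference.

Next, stain on ice, as CD115 is easily lost. Add CD115, CX3CR1, CD83 and a viability dye to your five markers, keeping the particle channel clear. Draw your usual gates on live single cells and display CD115 against CX3CR1, with cutoffs from fluorescence-minus-one tubes. The double negatives are your cDC2s, which CD83 divides into mature positive and immature negative cells. Keep double positives as a separate comparison group. Monocyte depletion is no substitute, because these precursors descend from common DC progenitors and pre-cDCs.

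For every coating, report each subset's frequency and its 37°C signal minus its 4°C signal, corrected for particle brightness. Your supplier's precursor fraction needs measuring, as the rough figure I gave comes from a single laboratory.

Finally, test function. Pulse cultures with particles at matched antigen doses, alongside a control given 100 µg/mL soluble ovalbumin for 30 minutes. Wash, sort the subsets, and culture graded numbers with 25,000 naive OT-II cells for three to five days. Check survival too, since precursors tend to die in these wells.

Choose on uptake and priming by the double-negative cells, even if their fluorescence looks unimpressive. Modest uptake is normal for them. Your existing measurements should be described as uptake by "cDC2-gated cells".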